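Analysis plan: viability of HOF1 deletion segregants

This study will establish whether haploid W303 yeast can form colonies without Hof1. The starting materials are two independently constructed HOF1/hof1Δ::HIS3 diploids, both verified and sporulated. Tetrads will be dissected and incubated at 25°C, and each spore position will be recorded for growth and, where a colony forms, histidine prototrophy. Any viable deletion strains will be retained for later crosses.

The customary choice is dissection on YPD, but that medium kills W303 hof1Δ spores at 25°C and would make the gene look essential. We will therefore place spores straight onto fully supplemented synthetic glucose agar, where most mutants grow at this temperature. Histidine will be included so that wild-type sisters survive as controls.

Recovery will be calculated as mutant colonies divided by wild-type colonies, counting small ones, with a value near one expected. All later scoring, propagation and crossing will use synthetic medium at 25°C. Every conclusion about viability will specify both medium and temperature.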